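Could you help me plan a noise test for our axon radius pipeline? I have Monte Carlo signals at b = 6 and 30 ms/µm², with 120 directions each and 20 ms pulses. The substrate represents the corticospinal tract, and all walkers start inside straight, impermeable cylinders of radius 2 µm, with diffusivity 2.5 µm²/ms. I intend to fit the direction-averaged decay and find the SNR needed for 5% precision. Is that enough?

Yes, that fit answers your question. With brain data I would also compare the spherical mean radius with a spherical variance radius, since glial processes can enlarge both by different amounts without harming repeatability. Your walkers never leave the cylinders, so that extra signal cannot arise, and you already know the true radius.

Start without noise. Multiply each shell's normalized mean by √b to get y, then evaluate r⁴ = ln(y₆/y₃₀)/(κ₃₀ − κ₆). Use κ = 7γ²G²δ/(48D₀), inserting the gyromagnetic ratio, gradient amplitude, pulse duration and simulated diffusivity. Your r²/D₀ is 1.6 ms, so the long-pulse approximation is reasonable. Any departure from 2 µm at this stage reflects approximation or simulation error.

Next, add many independent Rician noise realizations at each SNR and refit using a Rician likelihood. Record the bias, the spread and the fraction of negative r⁴ values, since silently dropping those flatters the result. Choose the lowest SNR with a standard deviation under 0.1 µm and acceptable bias, and state that it applies to this idealized substrate.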